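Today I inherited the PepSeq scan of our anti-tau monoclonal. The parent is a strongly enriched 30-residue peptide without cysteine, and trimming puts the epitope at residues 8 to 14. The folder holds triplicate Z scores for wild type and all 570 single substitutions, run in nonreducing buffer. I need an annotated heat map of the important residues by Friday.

These scores come from counting barcodes on captured peptides, so anything affecting recovery can change a cell's colour. If I marked every dip as a contact, I would stretch the epitope into the flanks.

I expect a low cysteine stripe across the map, even out at residue 30. Dimerisation might suggest a high stripe, but lone cysteines tend to lose enrichment in this assay. Elsewhere the flanks should look patchy, with sizeable gains and losses that follow no particular amino acid.

I will group the variants at residues 1 to 7 and 15 to 30 by replacement and compare them with the wild-type replicates. My legend will give the median cysteine-to-wild-type Z ratio and the spread of the other ratios. That also tests my expectation, since the evidence is thin and the cause unproven.

I will mark a residue as critical only where at least 12 of 19 replacements average below Z = 5, then check that it lies within residues 8 to 14. Any affinity claim can wait for surface plasmon resonance.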